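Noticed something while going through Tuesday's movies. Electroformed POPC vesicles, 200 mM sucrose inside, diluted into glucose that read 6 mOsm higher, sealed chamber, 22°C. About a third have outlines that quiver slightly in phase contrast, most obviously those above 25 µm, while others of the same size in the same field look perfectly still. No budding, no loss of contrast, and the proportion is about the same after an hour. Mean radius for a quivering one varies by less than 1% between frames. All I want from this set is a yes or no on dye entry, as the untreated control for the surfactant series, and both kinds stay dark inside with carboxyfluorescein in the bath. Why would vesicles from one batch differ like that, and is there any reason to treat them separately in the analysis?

The difference is almost certainly membrane tension, and there is no reason to separate them for a yes or no on dye entry. Both kinds exclude carboxyfluorescein, so your control is doing its job.

Electroformed vesicles close and detach with slightly different amounts of membrane for their volume, and handling adds to that spread. Those with spare area show visible thermal undulations, while taut ones look still. Your 6 mOsm mismatch removes about 3% of the volume, freeing about 2% excess area. That is enough to make some floppy, while others started out tenser or have tucked the extra membrane into tubes too thin to see. Undulations are also larger on bigger vesicles, which is why you notice them above 25 µm.

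The steady radius, retained contrast and unchanged proportion after an hour all fit healthy, equilibrated vesicles. Retained contrast also shows independently that the sugars are not exchanging appreciably.

For the series, I would do the following:

- Pool both kinds and use the same size range and exclusion rules throughout. Avoid picking only still vesicles, which would bias the sample.
- Fix one threshold for entry, using background-corrected interior intensity divided by that of the nearby bath. Set it clearly above the spread in these controls, and score at the same time after mixing.
- Report the number filled out of the number scored for each preparation, and count vesicles per field so that bursting is not missed.
- Keep the osmotic offset the same, making up the surfactant in the same glucose and dye solution.

Surfactant entering the membrane adds area and can make still vesicles quiver before they leak, so more quivering in the treated samples should not itself be scored as permeabilization. Tuesday's set can be used as it stands.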